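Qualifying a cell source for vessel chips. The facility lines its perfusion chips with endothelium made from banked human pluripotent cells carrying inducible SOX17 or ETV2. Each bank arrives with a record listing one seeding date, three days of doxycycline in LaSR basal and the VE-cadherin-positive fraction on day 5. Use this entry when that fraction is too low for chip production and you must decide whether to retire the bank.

The record shows no passage and only one medium, and either can make a good bank fail.

1. Repeat induction in plain DMEM/F12, mTeSR and LaSR basal, because DMEM/F12 can take ETV2 from roughly one-third to near-complete conversion.
2. Reseed some wells from each medium on day 2 (18,000 cells/cm², laminin-511 fragment, 5 µM Y-27632, doxycycline), because this alone can improve SOX17 scores about tenfold.
3. Retain unpassaged partners, since that benefit is known mainly from one line.
4. Judge the bank only afterwards, so that handling does not decide its fate.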